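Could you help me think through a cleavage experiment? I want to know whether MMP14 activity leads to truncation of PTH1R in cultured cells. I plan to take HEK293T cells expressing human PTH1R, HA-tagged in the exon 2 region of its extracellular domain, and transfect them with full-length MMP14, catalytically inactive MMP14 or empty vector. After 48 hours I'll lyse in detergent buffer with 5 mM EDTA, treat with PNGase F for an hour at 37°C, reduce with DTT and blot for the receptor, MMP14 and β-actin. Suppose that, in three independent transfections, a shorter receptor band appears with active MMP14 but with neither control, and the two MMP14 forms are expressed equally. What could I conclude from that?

Let's imagine we get this band but wrongly conclude that MMP14 drives truncation in cells. Which step could our controls have missed?

One candidate is cleavage after lysis, particularly during the hour at 37°C, since that would also require active MMP14. But MMP14 needs zinc and calcium, and 5 mM EDTA should disable it, so this is unlikely provided EDTA stays in the digest.

Another is the tag, which every sample carries. To mislead us, it would have to create a site or expose a buried one. The exon 2 region is already a flexible, accessible loop that tolerates tagging, leaving little to expose. HA, rich in tyrosine and aspartate, also poorly matches MMP14's preference for proline three residues before the cut and a leucine-like residue just after it. A tag artefact is therefore improbable.

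We could conclude that MMP14 catalytic activity leads to PTH1R truncation in these cells. Equal expression of the inactive form ties the effect to catalysis, while PNGase F excludes altered N-glycosylation as the source of the shift. We wouldn't yet know whether MMP14 cuts directly or through another protease, or whether this happens at endogenous levels, but our question would be answered.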